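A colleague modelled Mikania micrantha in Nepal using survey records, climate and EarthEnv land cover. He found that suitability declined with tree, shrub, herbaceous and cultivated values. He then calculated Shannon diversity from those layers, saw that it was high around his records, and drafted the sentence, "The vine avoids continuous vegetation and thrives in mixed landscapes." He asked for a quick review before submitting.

The sentence goes beyond the analysis, because it treats the layers as percentage cover. They also express agreement among the maps used to build them. Conflicting labels divide a pixel's score among classes, which can produce all four declining curves. The same division raises Shannon diversity, so the index offers no independent support.

He should calculate the highest class score in every pixel, omitting open water and restoring any land classes left out of the model. He should then map this certainty value beside his predictions and compare his records with the background points, which provide the reference in the absence of a recognised cutoff. Nepal's steep terrain makes the check especially relevant.

If suitable pixels have comparatively low maxima, the sentence should become, "The vine's predicted range centres on areas of uncertain land cover, which could be mixed, poorly described by the classes or wrongly classified."

His ecological idea may still be right. To find out, he needs field plots or independent, higher-resolution images showing that those pixels really are mixed. A good AUC would not settle the matter.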